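A flat optical density trace seems to say that bacteria aren't growing in wood hydrolysate. They may be growing while making the dark liquid paler, probably by breaking down its components. The instrument reports only the sum of cloudiness gained and colour lost.

In NMR of fecal extracts, a larger integral seems to mean more metabolite. It may instead reflect a higher underlying background, probably from macromolecules, which varies between samples. Both numbers contain a second contribution whose share changes.

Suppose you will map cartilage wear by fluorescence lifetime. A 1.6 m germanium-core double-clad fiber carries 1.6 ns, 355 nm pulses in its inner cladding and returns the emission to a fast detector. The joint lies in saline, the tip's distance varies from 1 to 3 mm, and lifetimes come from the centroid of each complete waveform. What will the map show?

The light guide is itself illuminated, and whatever it emits joins the total, weighing more as the target weakens.

| Case | Wanted | Also counted |
|---|---|---|
| Culture | Cloudiness | Medium colour |
| NMR | Peak area | Broad background |
| Probe | Cartilage emission | Fiber fluorescence |

Fiber light arrives early, so expect falsely short lifetimes, especially where the tip is farther away. A 10% contribution costs about 1.6 ns, and changes in distance could pass for wear.

The remedy is where the cases part. The first two backgrounds lie directly under their signals and must be subtracted or physically removed. With a cladding launch, the fiber fluoresces mainly at its entrance, and cartilage emission arrives one round trip later, here 16 ns. A time gate can therefore separate them although their colours overlap.

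Locate the burst using saline alone. Calculate the centroid only from the following valley onward, covering the full rise and five to seven lifetimes. Verify that the blank is flat in that interval and that one spot gives the same lifetime at 1 and 3 mm.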